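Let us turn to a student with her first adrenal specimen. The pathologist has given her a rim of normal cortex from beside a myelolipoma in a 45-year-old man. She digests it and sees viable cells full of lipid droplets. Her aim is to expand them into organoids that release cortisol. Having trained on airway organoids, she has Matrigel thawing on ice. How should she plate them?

She should plate them in medium alone, about 30,000 per well of a low-adhesion 24-well plate. These adult cells have little capacity to build organoids individually. They need to find one another, and floating lets them do so. That is probably why embedding serves them badly: they grow adherently, and most fail to come through passaging. In suspension she can expect aggregates within a week and expansion until about passage three. We have only limited evidence, so if she wants to try gel, she should use leftover cells and compare counts after passaging.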